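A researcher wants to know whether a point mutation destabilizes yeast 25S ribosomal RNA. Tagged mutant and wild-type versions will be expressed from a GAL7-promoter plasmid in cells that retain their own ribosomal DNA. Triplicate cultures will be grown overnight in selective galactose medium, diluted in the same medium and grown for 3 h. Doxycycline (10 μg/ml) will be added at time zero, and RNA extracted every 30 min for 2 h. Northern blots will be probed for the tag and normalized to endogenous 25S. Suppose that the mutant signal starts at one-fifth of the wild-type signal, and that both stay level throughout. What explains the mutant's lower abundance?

A decay time course only measures stability if synthesis stops at time zero. Doxycycline achieves that in Tet-off constructs, where transcription depends on an engineered activator that releases its operator when the drug binds. Your plasmid uses GAL7, which is driven by Gal4 and shut down by glucose. Nothing described makes it responsive to doxycycline, and the cells remain in galactose, so both tagged RNAs will continue to be made throughout.

The level signals are therefore steady states, in which synthesis balances decay and dilution by growth. An unstable RNA would give just as flat a line as a stable one. The wild-type trace supports this reading: after a real shutoff, even perfectly stable tagged RNA should decline relative to endogenous 25S as the growing cells make new, untagged ribosomes. With a doubling time of roughly two to three hours, you would expect a fall of about 35–50% over this experiment.

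It would thus be a mistake to conclude that the mutant is equally stable and must be made less efficiently. Lower transcription or plasmid copy number could contribute, but a fivefold effect from one substitution in an otherwise identical construct is unlikely. Degradation is more plausible, either of defective precursors during assembly or of mature subunits through nonfunctional rRNA decay.

Increased turnover is my best guess, but this experiment cannot establish why the mutant is less abundant, because no chase took place. Repeat it by transferring the cells to glucose medium, adding early samples at about 10 and 20 minutes, and confirming that the tagged precursor disappears. Correct for growth or compare directly with tagged wild type. Faster loss of mature mutant 25S would demonstrate destabilization, whereas parallel curves with a persistent fivefold gap would point to a defect in production or maturation.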